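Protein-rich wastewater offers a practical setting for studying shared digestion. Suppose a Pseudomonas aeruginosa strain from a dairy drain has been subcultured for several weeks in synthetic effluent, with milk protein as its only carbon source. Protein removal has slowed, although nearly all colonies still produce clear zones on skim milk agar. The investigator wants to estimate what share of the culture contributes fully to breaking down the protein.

A clear zone records only the first stage of digestion, cleavage by the endoprotease LasB. Growth on casein also requires PaAP, a secreted aminopeptidase that depends on RpoS. An rpoS mutant therefore looks normal on milk while relying on other cells to finish the job. Such cheaters can account for as much as a quarter of a casein-adapted culture.

To reveal them, replicate colonies onto ammonium-free M9 agar with 0.5% sodium pyruvate and, as sole nitrogen source, 0.5% N-acetyl-L-glutamate. Incubate for 24 hours at 37°C with ancestral, lasR and rpoS controls. Weak or absent growth marks a provisional cheater, however large its zone. Provisional cooperators pass both plates and also grow on 0.1% adenosine as sole carbon source within 48 hours.

The test rests on limited work in strain PAO1, and its mechanism is unknown, so a drain isolate needs its own validation. Sequence rpoS in both passing and failing colonies, and test both kinds on casein. A cheater grows poorly alone but increases when mixed 1:99 with a cooperator.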